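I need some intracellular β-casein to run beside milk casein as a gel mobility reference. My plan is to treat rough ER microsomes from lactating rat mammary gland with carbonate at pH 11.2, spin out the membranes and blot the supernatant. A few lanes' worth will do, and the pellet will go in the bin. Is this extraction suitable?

Use carbonate as you propose. It releases most of the luminal β-casein from these microsomes, which is all your reference requires.

The method causes trouble when someone interprets what stays behind. In casein-filled rat mammary organelles, a little luminal β-casein remains and can sediment or float with membranes, where it may be mistaken for bound protein. A binding experiment would need saponin in a pH 7.4 buffer with EDTA, NaCl, DTT and Tween 20. You are discarding the pellet and drawing no conclusion about attachment, so the residue costs you only a little yield.

Suspend the microsomes in cold 100 mM sodium carbonate at pH 11.2 with protease inhibitors, and hold them on ice for half an hour. Centrifuge for an hour at 110,000 g and 4°C. Draw off the supernatant, precipitate its protein with trichloroacetic acid, rinse with cold acetone and dissolve in sample buffer. Check on a blot that the band matches the one in untreated microsomes, then freeze the carbonate extract in aliquots as your reference.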